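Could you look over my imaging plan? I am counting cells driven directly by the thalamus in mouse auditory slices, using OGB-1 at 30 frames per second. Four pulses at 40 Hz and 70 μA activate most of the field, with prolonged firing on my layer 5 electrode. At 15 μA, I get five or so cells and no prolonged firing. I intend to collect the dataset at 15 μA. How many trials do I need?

You need at least nine, but change the condition first. The prolonged firing is an UP state, a recurrent burst that often takes less current than short-latency spiking does. At 15 μA, most direct targets probably never fire, and averaging cannot recover them. Support for this ordering is limited, so step through several currents to check it.

Return to about 70 μA and verify that consecutive trains evoke UP states in normal ACSF. Then perfuse ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. The bursts should vanish while the early field potential stays unchanged. If they persist, reduce the current and retest both solutions.

Collect your burst-free trials in this high-divalent solution. Average them and count cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms. Wash out to confirm recovery.

Patch some responders, looking for latencies below 10 ms and jitter below 1 ms, and finish with CNQX plus APV to reveal antidromic cells. Your count may still run low because extra divalents raise spike threshold.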